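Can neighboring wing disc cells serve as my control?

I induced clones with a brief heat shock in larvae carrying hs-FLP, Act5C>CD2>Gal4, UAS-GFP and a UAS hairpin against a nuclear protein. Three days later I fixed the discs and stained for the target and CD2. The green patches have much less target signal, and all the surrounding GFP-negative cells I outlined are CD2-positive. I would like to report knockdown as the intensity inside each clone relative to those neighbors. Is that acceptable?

Yes, that comparison suits your design. GFP-negative neighbors are unsafe controls when an enhancer driver might be weakly active in them, or was active in their precursors. That is the likely reason c587 RNAi depletes ovarian cap cells that show no reporter. Your neighbors still express CD2, so they retain the cassette that separates the promoter from Gal4. They have no Gal4 to drive the hairpin, and hairpin knockdown in fly discs is essentially cell-autonomous.

Outline nuclei using a DNA stain, and measure the target in each clone and in nearby CD2-positive cells at the same depth. Keep each pair within the same region of the disc in case expression varies across it. Calculate the fraction remaining as (clone intensity − background) / (neighbor intensity − background), using unsaturated images.

Average the clones within each disc, and treat separate larvae as replicates. Clones expressing a control hairpin should give a ratio near one. You can then report the green patches as the knockdown territory and their neighbors as internal controls.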